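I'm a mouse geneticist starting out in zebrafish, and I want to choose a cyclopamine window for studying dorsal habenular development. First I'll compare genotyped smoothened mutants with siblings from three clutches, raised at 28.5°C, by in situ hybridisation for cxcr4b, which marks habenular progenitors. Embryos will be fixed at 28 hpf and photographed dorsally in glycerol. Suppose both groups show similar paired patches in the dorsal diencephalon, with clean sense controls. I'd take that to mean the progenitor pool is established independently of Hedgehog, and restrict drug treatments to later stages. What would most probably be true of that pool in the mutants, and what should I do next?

The aim is to learn whether a habenular progenitor pool forms without Hedgehog, but the record will be two patches of cxcr4b RNA at one age. The inference needs the mutants to lack signalling, the stain to be real, and the stained cells to be habenular progenitors in both genotypes.

Genotyping and three clutches make misclassification or a clutch effect unlikely, and clean sense controls argue against background. Maternal smoothened could support some early signalling, but zygotic mutants already have strong Hedgehog defects during somitogenesis, so maternal rescue is a less likely explanation for a pool appearing around the end of the first day.

Cell identity is less secure. The receptor cxcr4b is expressed by many migrating cells and young neurons. In the habenular lineage it mainly marks precursors heading towards differentiation, whereas dbx1b marks the earlier, proliferating pool. At 28 hpf, habenular cxcr4b expression is only beginning, right beside the pineal complex, where neurons are already forming on both sides. A dorsal photograph compresses depth, and the mutant forebrain is misshapen, so neighbouring cells could supply convincing paired patches even if the habenular pool were missing. A sense probe would not reveal this.

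There is also reason to expect dependence. The habenulae arise close to the zona limitans intrathalamica, a source of Sonic hedgehog that patterns the surrounding diencephalon before 28 hpf. Treating only later could therefore miss the decisive period.

The pool in the mutants is most probably severely reduced or absent despite the similar patches, although this is an inference held with moderate confidence. The next step is to stain mutants and siblings for dbx1b together with cxcr4b at about 28 and 36 hpf, using optical sections to separate the habenular domain from thalamic dbx1b. Early cyclopamine windows should stay in the plan, with staggered starts from about 10 to 24 hpf alongside later ones, unless that habenular domain proves intact.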